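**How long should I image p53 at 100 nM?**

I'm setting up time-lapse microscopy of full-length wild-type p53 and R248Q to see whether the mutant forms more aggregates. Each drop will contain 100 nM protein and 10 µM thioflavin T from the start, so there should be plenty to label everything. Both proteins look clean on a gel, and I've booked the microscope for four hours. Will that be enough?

**Best answer:** Cut the thioflavin T to 1 µM first. Your mixture has a hundredfold excess of dye, and 10 µM can suppress p53 aggregation, so even a longer booking could give you an underestimate. At 1 µM you can see individual aggregates without significantly disturbing them. You only need enough to detect them, and there's no known factor for correcting an inhibited run.

Filter your stock and then check its absorbance. Because a safe maximum hasn't been established, set up drops with 0, 0.5, 1, 5 and 10 µM, and bring them to one dye concentration when you finish. Go with the lowest that works live and gives the same counts, areas and intensities as the drop grown without dye. For faint images, try averaging 50 frames at 50 ms each and bandpass filtering.

Four hours is probably too short, since variants can take around eight to separate at this dilution. Pilot for up to three days, returning to the same fields in 30 µL drops that stay off the walls of a sealed, humidified chamber.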